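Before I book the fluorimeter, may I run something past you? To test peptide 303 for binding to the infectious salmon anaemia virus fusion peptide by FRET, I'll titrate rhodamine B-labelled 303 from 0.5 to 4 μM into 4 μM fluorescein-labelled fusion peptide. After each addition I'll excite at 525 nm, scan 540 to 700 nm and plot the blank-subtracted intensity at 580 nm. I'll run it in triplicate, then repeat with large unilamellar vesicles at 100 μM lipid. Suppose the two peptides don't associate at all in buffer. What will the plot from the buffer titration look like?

Without association, the peptides at these concentrations are many tens of nanometres apart on average, while transfer needs roughly 5 nm, so there will be essentially no FRET. But would the 580 nm signal stay flat? Only if your light left rhodamine unexcited.

Fluorescein absorbs maximally near 495 nm and only weakly at 525 nm. Rhodamine B peaks around 555 nm, and 525 nm sits on its shoulder, at very roughly 40% of peak absorption. So you will mostly be exciting the acceptor directly, and every addition brings more of it. Subtracting a buffer or donor-only blank won't remove that signal. At 4 μM, rhodamine's absorbance at 525 nm would be roughly 0.15 in a 1 cm cell, enough for inner filtering to bend the curve slightly, which could even resemble the start of saturation.

I'd move excitation to about 470 to 490 nm and begin the scan near 505 nm, so that you can follow donor quenching at 520 nm, corrected for dilution and inner filtering. Some direct excitation will remain, so subtract a matched titration of labelled 303 without donor, both in buffer and with vesicles.

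With your present settings, the plot will climb strongly and almost linearly from 0.5 to 4 μM, perhaps flattening a little at the top, despite there being no binding. It will look essentially like rhodamine-labelled 303 titrated on its own.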